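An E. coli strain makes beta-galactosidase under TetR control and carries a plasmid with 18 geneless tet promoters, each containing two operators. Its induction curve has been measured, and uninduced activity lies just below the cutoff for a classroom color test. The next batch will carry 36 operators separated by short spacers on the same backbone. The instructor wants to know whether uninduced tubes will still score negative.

Leak depends on free TetR, R. Neglecting reporter sites, conservation gives

Total TetR = R + SR/(D + R),

where S counts decoy sites and D is their effective dissociation constant. Matching S preserves R only if D also matches. Bare operators sequester better than those inside promoters, even geneless ones, so D effectively falls, and R follows. Expect more leak, lower fold induction and induction at lower doses. Uninduced tubes may therefore score positive. Evidence is narrow and supplies no conversion factor, so test shorter bare arrays against the cutoff.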